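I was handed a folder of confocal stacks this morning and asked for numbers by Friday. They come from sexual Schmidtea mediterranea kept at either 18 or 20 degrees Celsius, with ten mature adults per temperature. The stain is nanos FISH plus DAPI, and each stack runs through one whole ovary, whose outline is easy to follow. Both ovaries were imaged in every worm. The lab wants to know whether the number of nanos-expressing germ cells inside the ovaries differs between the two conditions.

My first question is whether nanos is enough to identify these cells. It would fall short in the future ovary region of a new hatchling, where over half of the nanos-positive cells lack piwi-1 and are probably somatic. With that material I would require both transcripts around the same nucleus.

These worms are mature adults, however, and I am counting inside formed ovaries. The large majority of nanos-positive cells there are germ cells, so the ordinary count answers the question. I have no reason to restain, and a hatchling correction factor would simply discard real germ cells.

I will work in this order.

1. I will have a labmate rename the files to hide the temperatures.
2. I will confirm that staining remains readable through the full depth of each ovary, and record any damaged specimens before counting.
3. I will trace the ovary boundary in the DAPI channel. Adults have ventral yolk progenitors that also express nanos, so cells outside the outline stay out of my total.
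4. I will choose one rule for calling signal above background and apply it to every stack.
5. I will step through single sections and mark each nucleus surrounded by nanos signal, checking adjacent planes so that I mark it only once.
6. I will recount a few coded stacks on another day to see whether my scoring has drifted.
7. I will add the two ovaries to get one value per worm, because ovaries from the same animal are not independent.
8. I will restore the labels, plot every worm, and calculate the difference between temperatures with a confidence interval, noting whether animals shared containers.

Friday's report will give nanos-positive ovarian germ cells per adult, exactly as counted, along with the boundary and scoring rules I used.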